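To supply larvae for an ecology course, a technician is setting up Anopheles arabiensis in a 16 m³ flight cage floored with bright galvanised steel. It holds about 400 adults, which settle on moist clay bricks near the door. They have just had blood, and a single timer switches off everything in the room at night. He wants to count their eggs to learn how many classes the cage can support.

**1. What is wrong with the standard practice of leaving a wet dish in the dark?**

It may miss many eggs. In big cages, the close relative Anopheles gambiae often lays on reflective flooring when the dish is unlit. The likely explanation is that metal looks like water while the dish is a tiny, obscure target. If his species does likewise, he will underestimate the supply and may wrongly suspect poor mating.

**2. How should he arrange the collection?**

The key change to try is a faint lamp pointing at the dish from dusk to morning. Two to three days after the meal, he should soak a sponge, put it in a Petri dish roughly 16 cm in diameter and spread filter paper on top. One dish should suffice, placed by the bricks before dusk. The lamp should run cool and light as little steel as possible. It needs a socket that bypasses the timer, while the ceiling lights cycle as usual. In the morning he should lift out the dish, switch the lamp off and look for eggs underfoot.

**3. How will he know whether it suits this species?**

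He must test it, because the practice comes from limited experience with Anopheles gambiae and has no established brightness or colour. Beginning with just enough light to show up the dish, he should alternate settings with unlit nights over comparable collections. Each time, he should clean marked floor squares beforehand, then multiply their eggs per square metre by the floor area. Dish eggs divided by dish and floor eggs combined gives the share captured, and the weakest light giving a high share is the one to keep. He should also check about 200 eggs for hatching after three days, using the 85–90% attainable in established Anopheles gambiae colonies as a rough guide. If lighting fails, matte sheeting is a sensible fallback.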